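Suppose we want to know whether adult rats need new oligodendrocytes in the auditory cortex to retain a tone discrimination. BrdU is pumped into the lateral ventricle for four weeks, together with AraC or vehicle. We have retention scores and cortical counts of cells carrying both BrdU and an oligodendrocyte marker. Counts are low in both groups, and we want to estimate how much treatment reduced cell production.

Let N be new cells without treatment, p the fraction labeled, and k the fraction suppressed. Vehicle counts average pN and AraC counts average pN(1 − k). With equal labeling, k = 1 − (mean AraC count ÷ mean vehicle count).

Limited evidence suggests that ventricular delivery leaves both p and k near zero in lateral regions, making this ratio uninformative. Injecting BrdU intraperitoneally instead raises p but cannot raise k. Therefore, inject both groups, then measure k in the cortex and a periventricular positive control. Unchanged retention is informative only after cortical suppression is demonstrated.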